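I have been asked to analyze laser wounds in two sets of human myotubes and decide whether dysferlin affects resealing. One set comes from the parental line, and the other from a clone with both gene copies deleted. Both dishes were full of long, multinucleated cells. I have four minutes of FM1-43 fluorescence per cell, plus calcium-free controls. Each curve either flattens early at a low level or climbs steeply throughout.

Would I need a later endpoint? After partial knockdown, uneven residual protein probably explains why about half the curves can be unreadable. I would then map cells on a grid and count losses after an hour. With annexin shRNA, I would also protect fusion by transducing after differentiation starts.

But this clone has no residual dysferlin, it fused, and the curves separate. Labs report mixed results with this assay, so I will check my boundaries against controls with and without calcium. Then I will simply compare the fractions that fail to plateau.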